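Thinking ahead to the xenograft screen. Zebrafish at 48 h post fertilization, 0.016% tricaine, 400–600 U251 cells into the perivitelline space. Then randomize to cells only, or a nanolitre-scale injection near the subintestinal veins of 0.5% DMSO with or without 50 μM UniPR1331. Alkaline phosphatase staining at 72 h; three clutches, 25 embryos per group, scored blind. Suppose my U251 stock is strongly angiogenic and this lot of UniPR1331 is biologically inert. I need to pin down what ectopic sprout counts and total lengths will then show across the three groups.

This assay was built around mammalian tumour grafts releasing factors that zebrafish vessels recognise. It needs cells that keep secreting for a day at fish temperatures, near a responsive subintestinal plexus. Your strongly angiogenic U251 stock fits, and staining at 72 hours post fertilization falls within the usual window. Any alkaline phosphatase in the graft would appear as a mass, distinguishable from sprouts connected to the plexus.

The extra injection could disturb the veins, since your cells-only group doesn't receive it. To matter, it would have to add or remove a sizeable share of the tumour-driven sprouts. A few nanolitres of 0.5% DMSO disperses into an embryo of roughly a few hundred nanolitres, leaving about 0.01% or less, far below commonly tolerated levels. A fine puncture may damage an occasional embryo, but is unlikely to shift the group against a strong angiogenic stimulus.

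You should therefore see clear ectopic sprouting towards the graft in all three groups, with similar counts and total lengths. Inert UniPR1331 will match vehicle, and both should be close to cells only, with differences reflecting graft size, placement and clutch. Use compound versus vehicle as your main comparison, where the expected ratio is about 1.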